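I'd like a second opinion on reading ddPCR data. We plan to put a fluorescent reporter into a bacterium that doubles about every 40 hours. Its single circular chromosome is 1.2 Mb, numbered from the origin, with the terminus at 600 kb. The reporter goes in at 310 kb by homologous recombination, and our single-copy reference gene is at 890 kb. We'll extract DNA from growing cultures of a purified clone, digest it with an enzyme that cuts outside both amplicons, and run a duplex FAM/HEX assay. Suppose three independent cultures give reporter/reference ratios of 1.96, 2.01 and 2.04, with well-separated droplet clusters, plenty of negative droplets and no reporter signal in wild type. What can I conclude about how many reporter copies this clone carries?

Your DNA begins in growing cells, where replication makes sequences near the origin more abundant than those near the terminus. The coordinates look far apart, but the chromosome is circular. The reporter is 310 kb from the origin in one direction, and the reference is 1,200 minus 890, also 310 kb, in the other. They should be copied at about the same time, so replication dosage cancels, whatever the doubling time. Having several whole chromosomes per cell would also raise both targets equally.

Extraction and digestion come next. Two short chromosomal targets should be recovered similarly, and the enzyme leaves both amplicons intact. If it failed to cut between tandem reporters, they would travel into one droplet and count once. That would lower the ratio, so it cannot explain your excess.

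In the droplets, poor amplification of the reference could inflate the ratio, but well-separated clusters argue against that, and plentiful negatives mean the Poisson correction should be reliable. The blank wild type rules against a native sequence masquerading as reporter. Leftover transforming DNA should have been diluted away during purification and growth, and would hardly land on two in three separate cultures.

That leaves a real twofold excess, with a mean of 2.00. A replicating plasmid or an unstable array could average two, but either would need to settle on a whole number by coincidence. A second integrated copy explains it more simply, and could arise if a donor multimer recombined in or another copy landed elsewhere. Digestion has erased the linkage that might tell those apart.

I would conclude that this clone carries about two reporter copies per chromosome, most likely two integrated copies, and I would not treat it as a single-copy insertion. I'm confident about the twofold dosage, but these data don't establish where the copies sit or whether both are complete, since you count only the amplicon. If the arrangement matters for your experiment, long-read sequencing of the clone is the one check I would add.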